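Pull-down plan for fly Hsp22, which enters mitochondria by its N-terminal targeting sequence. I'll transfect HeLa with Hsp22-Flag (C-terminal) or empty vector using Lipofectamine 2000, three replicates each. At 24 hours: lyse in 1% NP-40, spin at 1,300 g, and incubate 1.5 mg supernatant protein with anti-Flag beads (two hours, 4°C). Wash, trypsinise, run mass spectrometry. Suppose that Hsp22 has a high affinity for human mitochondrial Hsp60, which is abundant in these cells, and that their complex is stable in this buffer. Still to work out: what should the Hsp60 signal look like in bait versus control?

The C-terminal Flag leaves the targeting sequence free and stays on the protein after that sequence is cleaved. Mature bait should therefore reach the matrix, where Hsp60 resides, and remain capturable.

Could the spin discard the complex with the mitochondria? No, because 1% NP-40 dissolves mitochondrial membranes first, and 1,300 g mainly removes nuclei and debris. Both proteins will be in the supernatant. Given high affinity and stability in this buffer, the complex should survive the incubation and washes.

Hsp60 is abundant, so some will probably stick to the beads in the empty-vector samples. Both groups have equal protein input and the same beads, so this background should be similar, with specific capture adding to it only in the bait samples. Compare peptide intensities across replicates, since Hsp60 may be identified in both groups.

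Expected result: Hsp60 should be clearly enriched in all three Hsp22-Flag pull-downs, with many peptides and a high intensity, against a low or undetectable signal in the controls.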